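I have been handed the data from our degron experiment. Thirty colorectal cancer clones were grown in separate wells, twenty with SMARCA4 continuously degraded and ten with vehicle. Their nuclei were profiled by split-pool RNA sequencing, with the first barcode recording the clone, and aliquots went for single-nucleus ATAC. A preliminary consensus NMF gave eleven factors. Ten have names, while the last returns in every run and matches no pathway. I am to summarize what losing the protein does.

I could call the last factor residual, but that might discard the main response. If each nucleus derepresses different genes, NMF can pool them into one factor. Naming it as a state would then imply a resemblance that is absent. Split-pool barcoding changes none of this.

First I will factorize both arms together, normalize usage to sum to one per nucleus, and check that the factor rises with degradation while another captures baseline identity.

For every factor, I will take its top 20 genes and the top 5% of nuclei with nonzero usage. Sampling up to 100 nuclei 200 times, I will compute median pairwise cell-cell and gene-gene Pearson correlations, with a coherent program as my benchmark. I will repeat the gene calculation across equally sampled usage bins, since a variability axis stays incoherent even at the top.

For clones with at least 20 nuclei, dispersion is the median distance to the clone centroid in 30 principal components. I need its Spearman correlation with median usage.

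The null matters most. I will permute each gene independently across nuclei, using 1,500 variable genes plus the factor's top 50, and refit at the same rank on 30 shuffles. Each null factor gets a similarity score and a correlation with observed dispersion. Then P = (1 + null values at least as extreme)/(1 + null factors). I am looking for unusually low similarity and an unusually high dispersion correlation. Associations must also survive depth matching and hold among degraded clones alone.

For independent support, I will correlate every factor's clone-level usage with median ATAC peak entropy across nuclei, using well-detected regulatory peaks.

If everything agrees, I will report a signature-poor axis of transcriptional variability. If the factor tracks quality, it is technical, and otherwise it stays unresolved. The precedent covers just one regulator in pancreatic lines, so I want a second line to show these properties, even with different genes.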